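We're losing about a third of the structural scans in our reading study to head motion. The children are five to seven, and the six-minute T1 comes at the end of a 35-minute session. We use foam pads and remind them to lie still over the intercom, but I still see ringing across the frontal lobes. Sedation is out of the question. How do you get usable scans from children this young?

Move the T1 to the start of the session, straight after the localizer, and play a movie during it. After half an hour, most children this age have used up their stillness, and a cartoon holds them better than reminders do. Let them choose something absorbing but not too funny. If the reading task must come first, put the T1 after its first run.

Next, add 15 to 20 minutes of practice in a mock scanner, or a play tunnel with recorded scanner sounds. Show them sharp and blurry photos, play statues, and reward progressively longer stretches. Explain that still includes their mouth and feet, since wriggling legs move the head. Book a time when they're rested, rather than after school.

On the day, have them use the toilet, then settle them with a knee cushion, a blanket and snug padding. Check that the headphones don't pinch. A strip of paper tape across the forehead, anchored to the head holder, lets them feel when they move. Have a screened adult stay beside them and gently squeeze a leg as the reminder. Save the intercom for between scans, because children tend to nod or answer when spoken to.

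Ask your physicist about shortening the sequence, too. Acceleration of two to three, or compressed sensing, can bring a 1 mm T1 down to roughly three to four minutes. Prospective motion correction, such as vNavs on Siemens or PROMO on GE, is worth using if available. Settle on one protocol and record who had which, because sequence changes can shift your measurements.

Finally, inspect the T1 while the child is still on the table, and reserve time for one repeat. If that fails too, a short second visit usually beats a third attempt. Rate every scan on the same quality scale and check whether quality tracks reading ability, since motion reduces apparent cortical thickness and could pass for a reading effect.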